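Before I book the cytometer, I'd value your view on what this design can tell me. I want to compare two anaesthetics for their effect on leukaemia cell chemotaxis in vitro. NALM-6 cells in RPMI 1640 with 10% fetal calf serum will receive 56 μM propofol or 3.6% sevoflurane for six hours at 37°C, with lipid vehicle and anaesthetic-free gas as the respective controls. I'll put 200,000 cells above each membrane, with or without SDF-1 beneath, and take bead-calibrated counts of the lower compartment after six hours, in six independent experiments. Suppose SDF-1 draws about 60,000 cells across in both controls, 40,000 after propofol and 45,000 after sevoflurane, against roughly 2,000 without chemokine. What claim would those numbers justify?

If this experiment misled you despite good controls, the likeliest route would be that the 200,000 cells you loaded were not equally alive. Beads count what arrives, and neither the lipid nor the gas control would reveal killing by the anaesthetic itself. The chemokine-free wells are too sparse to be a good viability check.

For death to explain your numbers, though, propofol would have to disable about a third of the cells and sevoflurane about a quarter, within roughly twelve hours of first exposure. Your propofol dose is about 10 μg/mL, with much of it held by serum protein and lipid, and 3.6% sevoflurane is within the clinical range. Some apoptosis is possible, but losses on that scale seem unlikely. Loading by viable count after exposure, and running annexin V with a viability dye on spare cells at the end of the assay, would confirm this in the same cytometer session.

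The other thing the controls can't see is unequal persistence. Sevoflurane escapes quickly once its supply stops, whereas lipophilic propofol can carry over with the cells. That wouldn't create inhibition in either arm, but some recovery from sevoflurane could easily cover a gap of 5,000 cells. It matters only if you try to rank the drugs, which a single, not necessarily equivalent, dose of each would not support anyway.

Those numbers would justify saying that six hours of exposure to either anaesthetic reduces SDF-1-directed migration of NALM-6 cells in vitro. After subtracting background, the response falls from 58,000 cells to 38,000 with propofol and 43,000 with sevoflurane, reductions of about 34% and 26% against their own controls. I would describe these as broadly similar partial inhibition, leaving open whether chemokine sensing or general motility is affected. The design supports that claim, so go ahead and book the cytometer.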